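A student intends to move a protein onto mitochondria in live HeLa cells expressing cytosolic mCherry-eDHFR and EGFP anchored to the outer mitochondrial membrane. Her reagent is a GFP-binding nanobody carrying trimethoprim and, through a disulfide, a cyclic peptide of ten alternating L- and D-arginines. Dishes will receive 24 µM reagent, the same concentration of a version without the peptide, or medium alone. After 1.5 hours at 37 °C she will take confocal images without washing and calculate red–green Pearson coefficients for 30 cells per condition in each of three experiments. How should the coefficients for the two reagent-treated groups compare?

The reagent is a bridge. Its nanobody binds EGFP on the cytosolic face of mitochondria, and its trimethoprim binds eDHFR, drawing mCherry onto the green structures. To do this it must reach the cytosol. A nanobody of roughly 15 kDa does not cross the plasma membrane appreciably by itself, and attaching trimethoprim does not change that. The cyclic arginine peptide provides entry, with cyclisation favouring uptake and the D-residues resisting proteolysis. Once inside, glutathione reduces the disulfide and releases the peptide, so it does not drag the nanobody to nucleoli.

Could the reagent simply be trapped in endosomes? Some will be, and endocytosis dominates for arginine-rich peptides at low concentrations. At tens of micromolar, however, cyclic arginine peptides can also carry small proteins directly across the plasma membrane, on a timescale of minutes to an hour. With 24 µM outside for 1.5 hours, a cytosolic concentration only a fraction of that should be enough, because both binding interactions have roughly nanomolar affinity. Any trapped reagent is non-fluorescent and cannot reach either target, so it adds no puncta to the images. Reagent left in the medium is equally invisible, which makes washing unnecessary. Endosomal uptake should therefore not change the comparison.

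The peptide-bearing reagent should give clearly higher Pearson coefficients, with red fluorescence moving onto the green mitochondrial network. As a rough guide, values might reach 0.7 to 0.9 in responding cells, varying with uptake and the ratio of the two expressed proteins. Cells given the peptide-free version should keep diffuse mCherry and have low coefficients resembling those for medium alone, though not necessarily zero, since both signals occupy the cytoplasm. She should average the 30 cells within each experiment and compare conditions across the three experiments, where the peptide-bearing group should be consistently highest.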